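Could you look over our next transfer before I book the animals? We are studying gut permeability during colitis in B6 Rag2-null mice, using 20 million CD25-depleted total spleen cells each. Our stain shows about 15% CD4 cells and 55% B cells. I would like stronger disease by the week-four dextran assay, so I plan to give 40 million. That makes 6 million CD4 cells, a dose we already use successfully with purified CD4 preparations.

Stay at 20 million, because doubling could prevent colitis altogether. Your purified preparations lack B cells. Here, about 6 million conventional CD4 cells would arrive with 22 million B cells and the Foxp3+ cells that CD25 depletion misses, and together these can rebuild regulation despite unchanged proportions. Aim for about 3 million CD4+CD25− cells, calculated as viable total times their fraction. If you need more, remove the B cells. The threshold is not well established, so pilot any increase beside your current dose and compare colon histology around day 28.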